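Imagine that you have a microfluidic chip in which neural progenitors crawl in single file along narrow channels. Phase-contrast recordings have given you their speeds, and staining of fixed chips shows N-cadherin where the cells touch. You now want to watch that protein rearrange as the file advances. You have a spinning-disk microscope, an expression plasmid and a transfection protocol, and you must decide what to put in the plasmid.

Such movies come from tagged molecules added on top of the native supply, so those molecules must be passive. Extra intact cadherin can stop cells. A non-adhesive version that keeps its tail resembles a dominant negative, which also stops them, probably by competing for catenins. So make two cuts: remove repeats EC2 through EC4, and replace the tail with your fluorophore, sparing the charged residues beside the membrane. What remains can still accompany full-length cadherin. Support comes from one neuron type, so verify that association and check that bright cells keep pace with untransfected ones.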